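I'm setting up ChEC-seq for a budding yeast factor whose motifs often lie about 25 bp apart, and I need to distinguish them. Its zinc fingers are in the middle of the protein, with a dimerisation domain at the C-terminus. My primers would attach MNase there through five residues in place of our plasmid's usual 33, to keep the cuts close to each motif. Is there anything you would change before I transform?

Keep all 33 residues, including the FLAG repeats. MNase starts from the terminus, and your dimerisation domain may hold that well away from DNA. Five residues could then give no cleavage at all, while on a flexible end trimming would probably sharpen nothing. For a different pattern, tag the N-terminus with the long linker, since the attachment point seems to matter more. This rests on few factors, so you can test the short design alongside, but confirm calcium-dependent cutting on a gel even if the cells grow normally.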